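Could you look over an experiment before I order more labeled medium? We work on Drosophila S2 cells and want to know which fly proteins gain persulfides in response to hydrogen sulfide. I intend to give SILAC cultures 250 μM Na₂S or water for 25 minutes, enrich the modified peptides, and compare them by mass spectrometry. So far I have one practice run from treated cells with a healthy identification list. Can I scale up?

Run a pilot first. Untreated cells also yield many enriched peptides, so your list does not show induction. Sulfide cannot directly modify reduced thiols, and a short pulse may raise almost no sites, even in an assay where polysulfide or hours of GYY4137 raises most.

1. Compare your Na₂S pulse with vehicle, and do the same for 200 μM Na₂S₄ for 30 minutes. Make stocks fresh, because oxidized sulfide may behave differently.
2. Divide each ratio by the median for non-cysteine peptides in the unenriched input. Centering the eluate would hide a general rise.
3. Scale up if Na₂S gives a reproducible increase.
4. If only Na₂S₄ does, your pulse lacks a detectable effect on these sites. Since sulfide is your subject, try other doses and durations, and measure total persulfidation in identically treated cells.
5. If both are flat, check reagents, enrichment, and normalization.

Your cells may well respond, as labs disagree. Sulfide salts can raise total signal in some mammalian cells over 1 to 24 hours, and why the outcomes differ remains untested.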